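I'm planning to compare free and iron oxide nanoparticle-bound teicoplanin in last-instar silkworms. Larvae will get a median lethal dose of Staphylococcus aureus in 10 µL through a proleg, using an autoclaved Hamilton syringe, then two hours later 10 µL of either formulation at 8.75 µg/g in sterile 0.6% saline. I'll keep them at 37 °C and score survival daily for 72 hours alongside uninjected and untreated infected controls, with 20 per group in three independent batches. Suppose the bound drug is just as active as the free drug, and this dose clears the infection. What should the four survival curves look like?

Larval injection assays at 37 °C are most familiar from wax moths, and rely on the host sealing punctures, accommodating extra fluid and tolerating warmth. A last-instar silkworm weighs roughly a gram or more, several times as much as a wax moth larva, so your two injections add at most about 2% of its mass. Small proleg wounds close quickly. Injury would have to kill several larvae per group to distort the comparison, which is unlikely with clean technique, although a twice-injected saline group would measure it.

Heat tolerance transfers less well, since silkworms prefer about 25 °C. Three days at 37 °C is stressful, but I would expect few deaths in healthy larvae, and your uninjected group will reveal a sensitive strain.

Expect the uninjected curve to stay near 100%. The free and bound teicoplanin curves should overlap at or just below it, perhaps with an occasional early loss. The untreated infected curve should fall to about 50% by the time for which your median lethal dose was defined, and may fall further by 72 hours if that was a 24-hour value. Both treatments should therefore separate clearly from untreated infection while being indistinguishable from each other.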